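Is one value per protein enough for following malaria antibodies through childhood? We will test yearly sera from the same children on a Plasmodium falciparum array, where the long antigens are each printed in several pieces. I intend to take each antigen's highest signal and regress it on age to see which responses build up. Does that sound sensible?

First plot every piece's normalised log signal against age. If the strongest stays level, your score stays level however much the weaker pieces change beneath it, and even their combined mean can look nearly flat. This happens with pneumococcal ZmpB in heavily colonised infants. It is exceptional among pneumococcal antigens and isn't established for malaria, so let your own plots decide. Keep the highest signal where pieces move in parallel, and report a lone responder by itself. Where the strongest is steady and others move, report it and the others separately.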